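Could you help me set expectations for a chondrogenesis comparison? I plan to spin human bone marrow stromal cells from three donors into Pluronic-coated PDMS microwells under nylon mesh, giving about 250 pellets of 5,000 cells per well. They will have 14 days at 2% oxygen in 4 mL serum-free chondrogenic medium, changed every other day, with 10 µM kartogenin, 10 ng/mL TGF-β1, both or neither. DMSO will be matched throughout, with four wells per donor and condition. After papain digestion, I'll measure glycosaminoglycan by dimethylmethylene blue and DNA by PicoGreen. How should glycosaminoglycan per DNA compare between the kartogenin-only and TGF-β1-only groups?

Let's follow each inducer into the well. TGF-β1 at 10 ng/mL directly drives Smad2/3 signalling and reliably makes these cells deposit matrix. Kartogenin is proposed to act through filamin A and CBFβ–RUNX1, a much less dependable stimulus on its own.

Could the small pellets handicap it? They would have to remove something kartogenin needs, such as cell contact or low oxygen. But 5,000 cells still condense tightly, we supply 2% oxygen, and shorter diffusion distances improve access for both compounds. Size could shift the gap, but is unlikely to create it.

Could our materials take up the drug? PDMS absorbs hydrophobic molecules despite a Pluronic coat, while nylon and any albumin can bind some too. However, kartogenin is a carboxylic acid, mostly ionised in medium, which limits partitioning into silicone. We also supply 40 nmol afresh every two days. With reported activity in the submicromolar range, we would need persistent losses of roughly 90% or more, which seems unlikely. Matched DMSO covers the solvent, and papain releases both matrix and DNA for measurement.

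So we should expect clearly higher glycosaminoglycan per DNA with TGF-β1 alone, roughly severalfold, with kartogenin alone at or slightly above vehicle. The size of the gap will vary among donors, but its direction should hold. Kartogenin pellets will probably also be smaller and contain less DNA, so we should report both measurements per well alongside the ratio.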